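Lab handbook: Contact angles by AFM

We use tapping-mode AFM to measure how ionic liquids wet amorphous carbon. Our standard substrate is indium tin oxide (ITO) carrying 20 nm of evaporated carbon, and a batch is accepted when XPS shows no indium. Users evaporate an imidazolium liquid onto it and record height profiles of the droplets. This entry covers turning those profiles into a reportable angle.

1. Prepare doses spanning 25–200 monolayers. The liquid can displace carbon after XPS acceptance, so expect openings around 100–200. That range rests mainly on qualitative images, so check each liquid.
2. Scan between droplets. Steps near 20 nm suggest missing carbon.
3. Compare those gaps with bare ITO by SEM, because matching grains reveal exposed support.
4. Reject damaged areas and coating edges, where liquid creeps underneath.
5. Fit profiles only at doses the coating survives, using θ = 2 arctan(height/base radius) for spherical caps. Otherwise, your angle may partly describe ITO.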